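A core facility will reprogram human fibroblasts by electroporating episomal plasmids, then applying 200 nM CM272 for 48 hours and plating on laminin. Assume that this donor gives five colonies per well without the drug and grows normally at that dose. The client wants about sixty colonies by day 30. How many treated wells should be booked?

Model answer. Counting on an enhancer is unsafe if it also provokes the cell to attack the vector. CM272 can eliminate colony formation after Sendai transduction, probably because it induces interferon genes that halt RNA replication, and extra wells are then unlikely to help.

That conflict requires a replicating RNA vector, and this plan contains none. Episomal plasmids are DNA, and CM272 given after transfection improves their yield much as it does with lentivirus, by roughly threefold.

The ordinary calculation therefore holds. A cautious 2.5-fold gain gives about twelve colonies per well, so book five wells, with one more for normal variation, and count on day 30 as planned.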